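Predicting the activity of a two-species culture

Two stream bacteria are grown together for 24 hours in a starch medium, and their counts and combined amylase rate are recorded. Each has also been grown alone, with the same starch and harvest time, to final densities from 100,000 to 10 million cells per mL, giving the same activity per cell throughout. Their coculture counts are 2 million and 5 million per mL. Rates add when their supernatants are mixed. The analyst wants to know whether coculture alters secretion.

Activity per cell is constant over a range that includes both coculture counts. The ordinary per-cell calculation is therefore appropriate.

That calculation misleads when accumulated enzyme approaches a plateau as density rises. A population can then grow or shrink with little change in activity, and scaling by its count suggests suppression or stimulation where none exists. Here the monocultures already exclude a plateau at the relevant densities, so there is no need for further calibration or a saturating model.

For each species, divide the monoculture rate per mL by cells per mL to obtain its activity per cell, a. Multiply by its coculture density, n, and add the contributions to obtain P = a₁n₁ + a₂n₂. Subtract P from the observed coculture rate, carrying through the errors in the counts and assays.

A difference within that uncertainty means that cell numbers adequately explain the mixture's activity. A clear excess or deficit indicates an apparent change in secretion, although a combined measurement generally cannot establish the mechanism or assign the change to one partner.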